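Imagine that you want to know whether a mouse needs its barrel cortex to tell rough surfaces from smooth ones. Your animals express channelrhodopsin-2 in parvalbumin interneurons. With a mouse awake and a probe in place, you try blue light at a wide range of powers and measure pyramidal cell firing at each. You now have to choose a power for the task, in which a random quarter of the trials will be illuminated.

The standard move is to explore the range and choose a power with a nearly complete effect. Its flaw appears when the light suppresses interneurons. Take away too much inhibition, and cortex may lose its sensory responses and stay bursty, corrupting even your control trials. Nobody has established a threshold for that, and labs' experiences differ. In such an experiment, you would creep up to the first clear rise in firing and check that light-off activity remained as it was before exposure.

But look at our opsin. Channelrhodopsin excites these interneurons, so turning up the light adds inhibition and quiets the pyramidal cells. The loss of inhibition behind that worry is absent.

So use your power curve in the normal way. Pick the lowest setting that nearly abolishes pyramidal firing, taper the light at the end to limit rebound, and use a masking flash so that the mouse cannot see which trials are which. Then subtract the fraction correct on control trials from that on illuminated trials, mouse by mouse.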